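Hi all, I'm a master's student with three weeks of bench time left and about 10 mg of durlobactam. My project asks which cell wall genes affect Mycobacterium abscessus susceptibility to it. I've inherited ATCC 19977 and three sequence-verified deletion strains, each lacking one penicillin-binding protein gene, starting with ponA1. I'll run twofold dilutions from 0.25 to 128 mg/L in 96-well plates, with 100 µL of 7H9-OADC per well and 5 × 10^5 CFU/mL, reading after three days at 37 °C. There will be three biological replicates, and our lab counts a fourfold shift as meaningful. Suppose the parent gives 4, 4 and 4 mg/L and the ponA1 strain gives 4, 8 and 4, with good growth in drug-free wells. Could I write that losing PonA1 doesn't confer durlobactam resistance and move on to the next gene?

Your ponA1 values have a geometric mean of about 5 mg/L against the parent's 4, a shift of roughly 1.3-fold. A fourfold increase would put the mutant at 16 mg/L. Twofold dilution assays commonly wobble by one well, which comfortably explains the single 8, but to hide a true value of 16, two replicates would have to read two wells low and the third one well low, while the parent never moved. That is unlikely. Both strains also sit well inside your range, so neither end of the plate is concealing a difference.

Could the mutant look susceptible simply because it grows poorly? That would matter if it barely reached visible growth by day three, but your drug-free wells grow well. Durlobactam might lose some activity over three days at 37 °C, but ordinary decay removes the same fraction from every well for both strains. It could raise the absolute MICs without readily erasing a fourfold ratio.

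The broth result is therefore solid, and repeating it would add little. What remains untested is whether broth can display every kind of resistance that a cell wall deletion might cause. Your data give no warning on that point. It took experiments with durlobactam in M. abscessus to show, on evidence that is still limited, that strains lacking PonA1 can be highly resistant on agar while looking almost unchanged in liquid. Why they differ isn't established.

Can you afford to look? A twofold agar series from 1 to 128 mg/L, at 0.5 mL per well, uses about 0.13 mg. Four strains in triplicate need about 1.5 mg before waste, well within your 10 mg, and incubation takes five days.

So no, don't dismiss ponA1 yet. Pour that series in 7H10 in 48-well plates, including drug-free wells, and spot 15 µL of the parent and each deletion at an OD600 of 0.05. Incubate at 37 °C, deciding beforehand how you will score faint haze. If the mutant's agar MIC is reproducibly at least four times the parent's, report resistance on solid medium with little change in broth. I would expect that outcome, but your own plates must establish it for this strain.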